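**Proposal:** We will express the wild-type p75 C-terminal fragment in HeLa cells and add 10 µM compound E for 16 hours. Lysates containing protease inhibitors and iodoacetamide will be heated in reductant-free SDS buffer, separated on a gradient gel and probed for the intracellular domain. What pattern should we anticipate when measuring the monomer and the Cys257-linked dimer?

**Review:** Too little fragment is the obvious risk, but your overnight γ-secretase inhibition should accumulate plenty.

I would look instead at the decision to preserve a linkage by dropping a denaturing ingredient altogether. Such an omission is unselective: it can preserve tangles of many sizes as well, and these spread along the lane at the expense of discrete bands. With this fragment, be prepared for a heavy smear and a weak monomer, probably owing to aggregation, even with iodoacetamide present. Densitometry could then overstate dimerisation, with no way to calculate a correction.

You need not choose between a smear and a destroyed dimer. This transmembrane disulfide withstands 1% β-mercaptoethanol (about 140 mM), a fifth of the standard amount, and that clears the smear. With it, expect monomer at 25–30 kDa and dimer near 50 kDa. Do not swap in equimolar DTT, since just 20 mM can reduce purified dimers. As the evidence for exactly 1% is limited, propose a preliminary gel at 0%, 1% and 5%, with spacer lanes. Decrease the dose if the dimer is lost, increase it slightly if smearing persists, and then fix concentration, heating and time in buffer for every sample.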